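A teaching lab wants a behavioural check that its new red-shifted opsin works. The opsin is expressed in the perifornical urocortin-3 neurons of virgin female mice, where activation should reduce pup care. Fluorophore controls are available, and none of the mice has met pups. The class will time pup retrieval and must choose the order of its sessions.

**How does a retrieval time arise?** It reflects both stimulation and learning, because every pup test teaches parenting.

**Why not record a baseline first?** One unstimulated first encounter can establish care that these neurons no longer override, so a working opsin could look useless. Evidence for this is limited, and piloting both orders would check it.

**What should the class run?** Keep the mice pup-naive, then test light ON, OFF, ON, treating controls identically. Test the group-by-session interaction, expecting controls to improve and opsin females to worsen mainly in session three.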